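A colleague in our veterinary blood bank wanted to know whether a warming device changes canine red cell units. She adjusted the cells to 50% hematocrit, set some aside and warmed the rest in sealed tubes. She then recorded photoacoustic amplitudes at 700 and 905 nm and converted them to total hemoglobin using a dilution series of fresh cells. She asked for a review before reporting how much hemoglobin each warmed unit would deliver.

Compare each warmed sample with the same dog's unwarmed cells, and treat the ratio as an estimate of the fraction still intact. In concentrated blood, near-infrared amplitude can fall when cells burst, even though all the hemoglobin stays in the tube. Expect apparent hemoglobin to drop by about a fifth when a fifth of the cells lyse. Her dilution series contains only intact cells, so it would report heat damage as missing hemoglobin. Reduced scattering may contribute, but the cause is unsettled.

She should redo the analysis as follows.

1. Centrifuge some of each unwarmed reference to measure its hematocrit, H0.
2. Fully lyse and clarify another portion, then blend it with the reference to give standards from 0 to 30% lysis.
3. Read everything in one fixed geometry, dividing peak-to-peak amplitudes by incident fluence and gain. Her wavelengths are suitable because they straddle 800 nm.
4. Solve P = εHb·a + εHbO2·b at both wavelengths, where the ε values are the extinction coefficients of deoxyhemoglobin and oxyhemoglobin. Apparent hemoglobin is T = a + b, and saturation is b/T.
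5. With the reference value T0, calculate intact hematocrit as H0·T/T0 and lysed fraction as 1 − T/T0.
6. Fit estimated against known lysis and correct the warmed samples with that curve, because raw estimates tend to run high as damage increases.

She should also assay total hemoglobin independently, since pigment discarded with debris would imitate the effect. Spun and estimated hematocrit should agree within about 10% up to roughly 15% lysis. Saturation largely escapes the shared loss because it is a ratio, but it can read low and needs its own check.

The approach rests on limited bench evidence and should not be assumed to transfer to dogs. Her standards will show whether it does, and replicates will establish the smallest detectable damage.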